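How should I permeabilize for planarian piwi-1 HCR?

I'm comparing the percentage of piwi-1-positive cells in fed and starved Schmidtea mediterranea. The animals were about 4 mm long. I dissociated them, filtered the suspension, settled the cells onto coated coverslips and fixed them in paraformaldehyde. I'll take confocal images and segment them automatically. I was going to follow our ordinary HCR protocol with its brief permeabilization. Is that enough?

**Best answer**

Ordinary permeabilization is the usual starting point, and its weakness appears in intact worms, where buried cells can stay too dim to segment. Even proteinase K mainly improves penetration there, so whole mounts call for DEEP-Clear S1 (30 minutes, 37°C, after bleaching).

Your cells, however, are dissociated and lying on glass, with no tissue above them. They label well without S1, so go ahead with your protocol. Process the fed and starved samples together, include a no-probe coverslip, and image at identical settings in your normal mountant, provided it isn't Scale S4, which destroys HCR fluorescence.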